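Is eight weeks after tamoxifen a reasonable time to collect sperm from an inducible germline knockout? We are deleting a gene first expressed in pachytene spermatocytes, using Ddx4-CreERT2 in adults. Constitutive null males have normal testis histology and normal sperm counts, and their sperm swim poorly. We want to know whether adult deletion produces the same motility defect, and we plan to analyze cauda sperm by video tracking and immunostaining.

Yes, keep your eight weeks. Late collection becomes misleading when deficient spermatocytes die or their precursors arrest, leaving cells that escaped deletion to dominate. Your null males have normal histology and sperm counts, so cells lacking this protein complete development, and there is no reason to race against their loss. You do need time for deleted cells to finish spermatogenesis, cross the epididymis and replace older sperm, which your schedule allows. Compare motility with tamoxifen-treated controls, and use the planned staining to confirm depletion in each male.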